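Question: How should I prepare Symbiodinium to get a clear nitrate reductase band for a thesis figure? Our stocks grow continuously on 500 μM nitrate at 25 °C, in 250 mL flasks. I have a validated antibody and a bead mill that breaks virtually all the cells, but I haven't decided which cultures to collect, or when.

Best answer: The tough cell wall is the usual anxiety, but your mill takes care of that. Think instead about the fact that your cells are fully acclimated. A process that is ticking over may require very little machinery, so the place where it runs most dependably can be a poor place to find the protein.

Harvest your stocks directly and you may get nothing, then wrongly blame your technique or doubt that they reduce nitrate. Well-supplied Symbiodinium often shows hardly any nitrate reductase. Whether that's because a trace is sufficient is still conjecture, but there is an empirical way to raise it.

Starve three growing cultures of nitrogen for four days, and keep a pellet from each as a baseline. Add back 500 μM nitrate, with no ammonium, and light them at around 150 μmol photons per square metre per second. Collect three and six hours later and lyse without delay. For the figure, show those lanes beside the baseline, with cytochrome f as the loading control.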